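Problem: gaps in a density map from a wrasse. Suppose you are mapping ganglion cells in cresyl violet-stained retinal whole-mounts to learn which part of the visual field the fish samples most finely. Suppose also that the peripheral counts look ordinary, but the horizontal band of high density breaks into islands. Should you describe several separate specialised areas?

A density map records only the cells that lie at sampled sites and can be recognised. Islands can therefore come from real anatomy, a grid that misses a narrow band, undercounting of crowded cells or weak staining. Ordinary peripheral counts do not separate these.

In Picasso triggerfish, vitreous can stick along the central meridian and is the likely reason that some mounts stain too faintly to count. Look for the same in your wrasse.

Note any remnants, compare central with peripheral staining, and mark faint areas as missing. Then, before using many more animals, take a few fish and clear one retina of each especially thoroughly. Prepare its partner as usual, stain them together and count blind on the same grid. Pale, low-count patches that match remnants and disappear in the cleared partner point to vitreous.

Islands that recur in clean, evenly stained mounts, despite finer sampling and careful cell identification, may be real. Describe separate areas only if yours pass those checks.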